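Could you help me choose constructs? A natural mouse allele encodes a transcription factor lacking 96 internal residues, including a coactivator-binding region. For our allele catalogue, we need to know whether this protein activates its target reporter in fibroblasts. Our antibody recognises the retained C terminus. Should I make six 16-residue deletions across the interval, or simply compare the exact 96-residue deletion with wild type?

You might fear being unable to check the shortened protein's expression, but your epitope is retained.

Removing so much at once does blur the reason for any failure, because an element next door can stop working too. Here, lost activation could reflect a disabled flank or altered spacing and have nothing to do with the coactivator. Anyone naming the responsible region or partner would need fine deletions, fragments and length-matched replacements.

Your catalogue, however, asks only whether this particular protein works. Any damage to its flanks is a real consequence of the allele and belongs in the answer. Six smaller deletions would describe proteins that these mice don't make.

Build the exact deletion, assay it alongside wild type and empty vector, confirm expression, and enter the fraction of activity it retains.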